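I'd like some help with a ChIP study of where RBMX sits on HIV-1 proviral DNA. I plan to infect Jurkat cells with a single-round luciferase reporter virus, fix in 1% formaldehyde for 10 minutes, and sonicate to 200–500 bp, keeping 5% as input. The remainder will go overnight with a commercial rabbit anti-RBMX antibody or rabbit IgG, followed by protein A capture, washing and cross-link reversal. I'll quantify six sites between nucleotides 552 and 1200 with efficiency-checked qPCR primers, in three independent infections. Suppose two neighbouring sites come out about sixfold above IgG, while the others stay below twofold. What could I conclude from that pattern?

Formaldehyde fixes proteins to nearby DNA and to each other, and the antibody then recovers fragments carrying its target. With fragments of 200–500 bp, one occupied position raises the signal for a few hundred bases around it. Your six amplicons are on average roughly 130 bp apart, so a localized site should appear in neighbouring amplicons and fade with distance, as in the pattern you describe.

Could the antibody produce that without RBMX? General stickiness towards DNA, or recognition of a widely distributed chromatin protein, should raise all six sites fairly evenly. The four low sites share the same antibody, chromatin and washes, and they argue strongly against that. Your efficiency checks and input also account for differences in amplification and template abundance. A false peak would require the antibody to recognize another protein that is itself concentrated on this short stretch. IgG cannot exclude that, and loss of signal after RBMX knockdown would be the formal confirmation, but nothing here points to such a protein, and it is the less likely explanation.

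If the pattern holds in all three infections, you can reasonably conclude that RBMX associates preferentially with the viral DNA around those two amplicons, within the region you surveyed. Treat them as one enriched region a few hundred base pairs wide, since they will often lie on the same fragments. As with any cross-linked ChIP, association includes binding through a partner protein or nascent RNA, and the sixfold figure measures relative recovery, so it doesn't tell you what fraction of viral genomes is occupied.

Plot percent input for anti-RBMX and IgG at each position, showing the three infections individually, and report a local peak of RBMX occupancy at those coordinates.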